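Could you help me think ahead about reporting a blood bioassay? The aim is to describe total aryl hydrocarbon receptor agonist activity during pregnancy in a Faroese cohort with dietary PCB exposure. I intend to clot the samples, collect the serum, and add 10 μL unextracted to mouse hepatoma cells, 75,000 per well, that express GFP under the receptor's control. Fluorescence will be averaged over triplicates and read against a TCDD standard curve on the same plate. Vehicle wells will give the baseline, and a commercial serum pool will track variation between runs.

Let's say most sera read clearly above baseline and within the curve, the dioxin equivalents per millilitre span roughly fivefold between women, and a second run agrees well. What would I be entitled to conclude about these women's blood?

Unextracted serum presents the cells with everything that can activate or inhibit the receptor, which suits the aim of describing total activity. The first question is whether the fluorescence really comes through that receptor. Serum contains fluorescent substances and can alter cell growth, and vehicle wells reproduce neither effect. To explain the results, however, these effects would have to supply much of a clear signal and its fivefold spread in equivalents. Diluted serum is more likely to add a modest background, particularly if the medium is removed before reading, and serum is known to contain real agonists. Testing a few high and low sera with an antagonist such as CH223191 would confirm this, since agreement between runs cannot establish specificity.

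The second risk is reading dioxin equivalents as pollutant burden. As a rough estimate, even well-exposed people carry dioxin-like pollutants at around one picogram of toxic equivalents per millilitre or less. Ten microlitres would deliver about ten femtograms, giving a subpicomolar concentration in a typical well, near or below the detection limit of such reporters. Clear responses in most women therefore probably come mainly from tryptophan metabolites and other dietary, microbial or endogenous ligands. This limits attribution, but those ligands legitimately belong in a measure of total activity.

The supported conclusion is that most of these women's sera contain measurable net aryl hydrocarbon receptor agonist activity, which differs reproducibly by about fivefold between the samples collected. It should be reported as TCDD bioassay equivalents per millilitre of serum, in mouse cells at the stated dilution and exposure time. The values do not establish PCB burden, health risk, an effect of pregnancy or a stable level for each woman. Any link to PCB exposure would need separate congener measurements or an assay of cleaned extracts.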